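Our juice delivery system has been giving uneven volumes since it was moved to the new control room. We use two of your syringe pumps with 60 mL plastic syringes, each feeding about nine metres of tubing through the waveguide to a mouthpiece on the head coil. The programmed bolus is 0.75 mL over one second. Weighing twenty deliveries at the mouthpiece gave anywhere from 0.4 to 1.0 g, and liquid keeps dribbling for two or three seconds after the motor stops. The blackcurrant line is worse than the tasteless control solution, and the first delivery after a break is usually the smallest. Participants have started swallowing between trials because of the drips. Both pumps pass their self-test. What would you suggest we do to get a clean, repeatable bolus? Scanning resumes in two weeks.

The likeliest cause is trapped air or stretchy tubing storing pressure and releasing it after the motor stops. Thicker juice worsens this. Purge all bubbles, use degassed liquid, and fit semi-rigid PTFE or polyethylene tubing of about 2 to 3 mm bore. Switch to firmly clamped 20 or 30 mL syringes, which flex less, and update the diameter setting.

Small first deliveries suggest drain-back, so put the pumps at mouthpiece height, fit an MR-safe check valve near each mouthpiece, and prime before every run.

To locate the fault, weigh twenty deliveries at the syringe, then through the full line. Scatter at the syringe points to a sticking plunger or loose clamp. Aim for about 5% variation.

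If dribbling persists, dilute the juice, deliver over two seconds, or add a brief withdrawal with the check valve removed, then recalibrate.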